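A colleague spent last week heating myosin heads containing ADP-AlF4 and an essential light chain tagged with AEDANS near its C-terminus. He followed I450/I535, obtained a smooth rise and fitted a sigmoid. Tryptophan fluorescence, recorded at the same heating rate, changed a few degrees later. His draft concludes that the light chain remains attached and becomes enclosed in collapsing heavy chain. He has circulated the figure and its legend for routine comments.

The fit can stay, but the conclusion needs a spectrum he never took, that of the labelled light chain alone. He assumed that leaving the heavy chain would expose the dye and shift it red. Yet the free chain can be the bluer species by a few nanometres, so his curve may show the very release he dismissed.

He should excite unheated free chain and intact complex at 365 nm and overlay their emission. Few spectra support a general direction, which makes his own comparison decisive. A bluer free chain makes release a candidate, while coincident bands mean that something more is required.

Supporting checks follow. The isolated chain should show no step on heating. An equal mass of αB-crystallin, omitted from tryptophan runs, should postpone aggregation without shifting the dye midpoint. Heated aliquots, cooled and centrifuged for 20 minutes at 140,000 g, should retain soluble light chain once the heavy chain has gone.

Given those outcomes and a nearby first calorimetric transition, the legend should describe probable dissociation accompanying regulatory-domain melting, without claiming that either precedes the other.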